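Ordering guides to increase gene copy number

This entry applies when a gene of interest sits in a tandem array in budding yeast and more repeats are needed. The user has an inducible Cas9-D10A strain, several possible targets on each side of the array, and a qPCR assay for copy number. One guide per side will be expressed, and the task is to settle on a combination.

1. Measure each guide's solo copy gain per generation in the finished strain, because location affects strength.
2. Combine a strong guide with one on the opposite flank that is about a third to half as active. Combining the two best can give less than additive expansion, or none.
3. Try a weak partner as well, since a guide that seems useless alone can multiply the strong guide's effect.
4. Adopt whichever combination adds copies fastest, and weaken one side if progress stops. Supporting evidence is limited, so check each new array directly.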